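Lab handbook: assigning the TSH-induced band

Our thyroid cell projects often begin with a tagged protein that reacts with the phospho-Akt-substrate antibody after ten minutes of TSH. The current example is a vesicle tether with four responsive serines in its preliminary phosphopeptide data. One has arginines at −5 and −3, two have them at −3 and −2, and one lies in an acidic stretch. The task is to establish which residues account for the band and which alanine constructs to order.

1. **Complete the site list.** Compare treated and untreated protein by mass spectrometry and mark regions without coverage. An unobserved site can still contribute to a blot.

2. **Order combined mutants at the outset.** This is the most important decision. Include every responsive site with nearby upstream basic residues, which means three serines for the tether. Choosing only the full Akt match undercounts the candidates, because the antibody can also bind PKA-type sites without the −5 arginine. Expect each single mutant to retain a band, and do not guess its strength from motif quality.

3. **Measure induction for every construct.** Run wild type, singles and combinations with and without TSH. Divide phospho-signal by total recovered tether so that poor recovery cannot pass for lost phosphorylation. Calculate the retained fraction as the mutant's treated-minus-untreated value divided by the same difference for wild type.

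4. **Combine substitutions until induction reaches background.** If the triple still responds, revisit the site list and its gaps. Check that the final mutant still tethers vesicles, since a damaged protein can lose phosphorylation indirectly. Disappearance implicates the group. To learn whether a particular member is detected, restore it alone.

5. **Verify the sites on endogenous protein.** Use site-specific antibodies, each validated against the matching mutant, because overexpression can alter phosphorylation. Never reject a site because the motif band survived its mutation, as other sites may be supplying the signal.

6. **Test the kinase independently.** Compare cAMP agonists with an Akt-activating stimulus, and apply PKA and Akt inhibitors. Blot known substrates to show that the treatments worked. PKA can phosphorylate even a full Akt consensus site.

These expectations rest on limited, qualitative evidence with antibodies against basic motifs, so let step 3 decide each case. One substitution can suffice when only one recognizable site is phosphorylated.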